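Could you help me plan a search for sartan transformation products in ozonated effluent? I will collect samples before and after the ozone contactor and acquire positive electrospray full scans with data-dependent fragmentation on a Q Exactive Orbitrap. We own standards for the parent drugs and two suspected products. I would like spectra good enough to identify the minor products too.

Screening normally uses 0.1% formic acid without testing alternatives, which risks leaving faint precursors unfragmented. Most sartans produce about tenfold more [M+H]+ with 1 mM ammonium fluoride on one Jet Stream-equipped Agilent 6495, at least. For your Orbitrap and the products, the benefit is an open question.

Spike your standards into extract at 5–10 ng/mL. Inject 2 µL in triplicate with each additive, flushing between and holding column, gradient and source constant. Compare precursor areas and weaker fragments. Screen with fluoride if your faintest compounds gain signal-to-noise, and otherwise with formic acid.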